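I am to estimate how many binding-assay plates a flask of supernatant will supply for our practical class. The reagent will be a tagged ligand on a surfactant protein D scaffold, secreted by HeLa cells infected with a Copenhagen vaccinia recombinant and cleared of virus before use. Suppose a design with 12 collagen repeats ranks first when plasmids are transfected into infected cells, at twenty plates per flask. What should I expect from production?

My first thought is twenty or more, since insertion into the genome usually boosts expression. But I would be forecasting one process from the output of another. How far a reagent can be diluted depends on its quality and its abundance, and abundance belongs partly to the process. A different process needn't treat every design alike.

So twenty is a figure for transfected wells. If the recombinant secretes less, I will have promised plates I can't fill, and the runner-up that might have filled them will still be a plasmid in the freezer.

With this scaffold I have a definite reason to fear that. Collagen-containing fusions can win the plasmid screen, then be made poorly from the genome and trail far behind a collagen-free fusion with a flexible linker. Keeping the cassette and cells is no protection. The mechanism isn't known, and our ligand may behave differently, so I can't just apply a discount.

I'll withhold the estimate and ask for two viruses at once: the screen leader and the collagen-free linker design, retaining its N-terminal peptide and coiled coil. I'll infect matching flasks at equal multiplicity, harvest together and titrate each supernatant to the same unsaturated signal. Whichever recombinant repeatedly stretches further will supply the class, and its working dilution will give me the plate count.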